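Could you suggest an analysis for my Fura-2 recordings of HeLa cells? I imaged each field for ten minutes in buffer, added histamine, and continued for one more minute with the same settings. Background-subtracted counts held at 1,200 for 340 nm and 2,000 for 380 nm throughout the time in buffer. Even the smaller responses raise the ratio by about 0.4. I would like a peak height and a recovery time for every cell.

Most people would start by subtracting each cell's average resting ratio, and that is the right choice here.

A constant baseline misleads when the 340 and 380 signals fade at different rates, because the resting ratio then moves underneath the response. In that case you would fit an exponential to the pre-stimulus ratio alone and extrapolate it to remove the drift. Both of your signals, however, held steady for ten minutes, and the response adds only one more under the same illumination. You have no fading to correct.

Calculate each cell's 340/380 ratio from aligned, background-subtracted images. Average its values before histamine, leaving out any more than two standard deviations from the mean, and subtract that average from the trace. Read the peak height A at time tp, then fit the falling phase with A·exp[−(t − tp)/τ] to obtain the recovery time τ.

Look over the residuals, and include a constant if the cells settle on a raised plateau. You can then report A and τ as they stand.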